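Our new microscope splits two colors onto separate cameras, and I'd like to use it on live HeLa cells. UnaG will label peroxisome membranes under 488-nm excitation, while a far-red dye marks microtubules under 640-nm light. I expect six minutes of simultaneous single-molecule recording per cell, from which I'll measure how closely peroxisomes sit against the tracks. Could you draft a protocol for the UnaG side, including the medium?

Build the protocol around oxygen scavenging with added bilirubin. You might expect aerated medium to be the safe choice for live cells, but it shortens UnaG's flashes. The protein darkens mostly because light and oxygen destroy its bound bilirubin, and it lights again on binding another. Under glucose oxidase it keeps blinking, turns off some five times more slowly when isolated, and gives brighter molecules in fixed cells. Nobody can yet give you a firm live-cell figure.

First, mix phenol-red-free, high-glucose DMEM with 75 mM HEPES (pH 8), 2% w/v glucose, 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin. Keep all three additives together.

Second, start the 488-nm laser near 300 W/cm². UnaG needs no ultraviolet pulse. Confirm separately that your far-red dye performs in this medium.

Third, test your real two-laser exposure. Cos7 cells, which stop moving under prolonged blue light at that intensity when unprotected, survive upwards of three hours in this medium after up to 15 minutes. You have another cell type and a second color, so you can't count on that. Give the full six minutes, then watch movement, shape and viability next to unilluminated cells in the same medium and in ordinary medium. Include peroxisome motion, because survival says little about normal transport.

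Fourth, look for merged spots, which are likely on small organelles. Try reducing bilirubin first, and don't let oxygen in to thin them out. Less bilirubin means slower imaging, and with none added, moving structures smear. If you need an image every second, tolerate overlap and fit with a high-density algorithm.

Fifth, expect UnaG recovery to slow as the recording proceeds, and track the counts.

If you later study peroxisomal oxidation, you will need oxygen. For these distance measurements, use the scavenging medium as long as the unlit controls show that your cells and their transport tolerate it.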